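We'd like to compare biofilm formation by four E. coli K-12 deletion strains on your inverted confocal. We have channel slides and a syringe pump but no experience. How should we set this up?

I'd run the four mutants alongside their parent, one strain per channel, and image at 24 and 48 hours. Try the parent alone first, since K-12 backgrounds vary and some form little biofilm. Use coverslip-bottomed slides and M63 or M9 with 0.2% glucose and 0.1% casamino acids at 30 °C, which favours curli production.

Give each channel its own syringe, because split lines flow unevenly. Prewarm the medium and slides overnight, use sterile tubing, and prime out all bubbles. Load overnight cultures diluted to an OD600 of 0.05, allow one hour for attachment, then start the flow. About 1 ml/h is a reasonable start for channels 0.4 mm high and 4 mm wide, and a full 60 ml syringe will last the run. If your pump holds fewer than five syringes, include the parent in every batch.

Flow this gentle can leave unattached cells that make a poor biofilm former look better than it is, so flush every channel identically with warm medium before staining. In your parent trial, raise the flow stepwise to find a rate and duration that clear drifting cells without tearing the biofilm. Take transmitted-light images before and after, since fragile biofilm can wash off too.

Stain a separate slide for each time point with 5 µM SYTO 9 for 20 minutes, adding propidium iodide to check whether sparse clumps are damaged cells, then rinse gently. Using 488 nm excitation (561 nm for propidium iodide) and a 40x or 63x immersion objective, collect five stacks per channel at preset positions, with 1 µm steps and identical settings. Measure biovolume, thickness and coverage in BiofilmQ or COMSTAT over three independent runs, rotating channel positions.

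Check growth curves so you don't mistake slow growth for a biofilm defect. If flow proves troublesome, grow them statically in glass-bottomed wells.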